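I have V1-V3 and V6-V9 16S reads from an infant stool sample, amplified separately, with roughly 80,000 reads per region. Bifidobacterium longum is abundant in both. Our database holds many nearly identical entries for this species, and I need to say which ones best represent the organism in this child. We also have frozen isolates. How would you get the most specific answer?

Reconstruct the community from each region separately as well as jointly, with settings held constant, and compare how tightly the three runs resolve B. longum.

The joint answer can be the broadest. Its model expects equal contributions from a reference across the regions it amplifies. If B. longum amplifies disproportionately in V6-V9, entries predicted to yield only that product can be drafted in to explain the counts. Miscalled bases can support further near matches.

To score a run, gather all its B. longum groups, including small ones, since divergent gene copies can spread one organism over several. Give each reference its group's frequency divided by the group's size, then divide by the species total to obtain p. Ambiguity is exp(−Σ p ln p). Use the least ambiguous run as your working answer and show all three scores.

Should the joint run lose, inspect the regional read counts and look for added entries that amplify in just one region. Finally, Sanger-sequence an isolate's full-length gene, because the tightest list can still be wrong.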